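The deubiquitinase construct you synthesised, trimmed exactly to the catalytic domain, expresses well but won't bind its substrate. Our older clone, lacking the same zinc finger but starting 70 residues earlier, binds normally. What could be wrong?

The likeliest problem is that the trimming removed something needed within those 70 residues. Both constructs lack the zinc finger, so its absence alone can't explain the difference, and the older clone shows it is dispensable for binding in this assay. Those 70 residues may contain a substrate-binding motif even if they look like a disordered linker, since many deubiquitinases recruit their targets outside the catalytic domain. Alternatively, the annotated boundary may cut off a helix or strand that completes the fold, which can happen despite good expression. Less likely, the tag now sits close enough to obstruct binding, especially if it is also the point of attachment to beads.

The quickest way to separate these is to test both proteins with ubiquitin-AMC, or for the roughly 8 kDa gel shift with ubiquitin-propargylamide, using fresh DTT. Normal activity means the core is folded and points to a lost docking site or tag obstruction. Poor activity, particularly with aggregation on size exclusion, points to a bad boundary or a lost ubiquitin contact. Those assays need the catalytic cysteine, so use thermal shift and size exclusion if yours are inactive mutants. Compare the two sequences and tags first, too: if the old clone is a catalytically dead trap and the new one is active, it may simply be cleaving and releasing a ubiquitinated substrate.

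Next, I'd add back about 20, 40 and 70 residues in the new vector, adjusting the starts with an alignment and AlphaFold model to avoid cutting through helices. The 70-residue version should reproduce the old clone. If it doesn't, look at the tag, linker or C-terminal boundary. Also test the 70 residues alone as a GST or MBP fusion. Binding would demonstrate a docking site, although a negative result wouldn't exclude one that needs the core. If the tag is suspect, cleave it or move it to the other end.

Meanwhile, use the older clone for binding experiments. For any further test of the zinc finger's role, delete only its fold and keep the flanking sequence, or you could blame it for a defect caused by losing the linker. If the short construct proves folded and active, keep it as a useful control that separates catalysis from substrate recruitment.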